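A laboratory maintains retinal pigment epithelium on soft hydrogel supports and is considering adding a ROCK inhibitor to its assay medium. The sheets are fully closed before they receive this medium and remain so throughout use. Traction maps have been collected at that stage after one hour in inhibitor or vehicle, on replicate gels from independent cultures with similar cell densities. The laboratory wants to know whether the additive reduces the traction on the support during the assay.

The standard analysis compares treated and control cultures at one matched coverage, and its weakness is that the answer may not carry over to other coverages. In some epithelia, control traction may fall to about a third between 80% coverage and closure. A treated group that remains at an intermediate value then changes from weaker to stronger than the control. How often this occurs is unknown, so a claim spanning both states requires measuring both groups in each.

Here, the additive is only ever applied to closed sheets, and they stay closed. No change in coverage enters either the measurement or the question. The standard comparison is therefore sufficient.

Calculate root mean square traction for each field as T = sqrt(mean(tx² + ty²)), where tx and ty are the traction components, keeping reconstruction settings fixed. Average fields within gels and gels within experiments. For each experiment, take ln(T_inhibitor / T_vehicle), and report the mean with its confidence interval. An interval wholly below zero supports the conclusion that the additive reduces traction in closed sheets under these assay conditions.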